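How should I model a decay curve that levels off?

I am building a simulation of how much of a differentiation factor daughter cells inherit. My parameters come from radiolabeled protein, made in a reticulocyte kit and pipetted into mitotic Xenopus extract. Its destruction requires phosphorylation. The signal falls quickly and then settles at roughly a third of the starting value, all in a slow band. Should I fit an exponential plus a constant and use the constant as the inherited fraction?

Best answer: First repeat the assay with dephosphorylated substrate alongside your usual preparation. Treat half the translation with bead-bound alkaline phosphatase for 30 minutes at 37°C, then spin both halves through desalting columns so that no beads reach the extract.

Reticulocyte kinases can add phosphates during translation, speeding arrival at a hyperphosphorylated state that resists degradation. Your constant could therefore partly reflect the kit. Sum all bands, and fit the treated curve if its plateau is lower. This behavior is known from one protein, and protection in cells is unproven, so verify inheritance there.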